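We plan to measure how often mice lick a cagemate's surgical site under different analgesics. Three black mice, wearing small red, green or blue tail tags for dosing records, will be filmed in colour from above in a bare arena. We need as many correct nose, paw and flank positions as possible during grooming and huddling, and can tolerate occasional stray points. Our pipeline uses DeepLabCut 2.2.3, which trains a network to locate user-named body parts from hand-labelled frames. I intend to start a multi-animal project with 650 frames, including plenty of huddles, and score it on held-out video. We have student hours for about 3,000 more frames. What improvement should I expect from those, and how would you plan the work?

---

Let's ask what poor huddle results after 650 frames would mean. We would naturally blame too few examples, but you already include plenty of huddles, the arena is bare, and held-out video guards against a flattering score. Some paws will simply be hidden from above, and no amount of labelling makes them visible.

There is another way to get the same missing points. As I know the software, multi-animal DeepLabCut first detects body parts, then assembles them into individuals and links those through time. With three black bodies pressed together, it can find a nose correctly and then discard it because the connections are ambiguous. In the final output, that looks just like a network needing more training. Extra frames can improve the connections somewhat, but we could spend all 3,000 and still lose points at that stage. That is a poor trade when you want coverage and can tolerate strays.

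Do we need assembly at all? The dosing tags make the mice distinguishable, and body-part names are ours to choose. A single-animal project could treat red nose, green nose, blue nose and so on as separate parts, returning a best position for each without any assembly. The catch is that a small tail tag is far from the nose and may be buried, so the network could put a point on the wrong mouse. It sees a good deal of surrounding image, which makes this workable in principle, but frequent swaps would confuse self-grooming with licking a cagemate. Fortunately, the same annotations can serve both formats.

My expectation is a modest gain from extra frames in the multi-animal project, with a plateau in huddles, and probably more recovered points from bypassing assembly. I am fairly confident about the diminishing returns and less sure that the tags will suffice.

So label the 650 frames by tag colour and build the single-animal version as your working model. Compare it with the multi-animal version on the same held-out huddles, counting correct points on the correct mouse out of all visible points, and release the student hours only to whichever format wins.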